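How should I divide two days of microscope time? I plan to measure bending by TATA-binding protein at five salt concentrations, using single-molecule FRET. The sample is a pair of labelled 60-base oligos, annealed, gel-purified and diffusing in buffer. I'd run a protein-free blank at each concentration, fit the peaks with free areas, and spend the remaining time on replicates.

Best answer: You're attributing whatever differs from a blank to the protein's action on its target. That can mislead when the target rides on a support, because a signal needing both protein and support never shows in the blank. On DNA origami, this protein gives unexplained mid-FRET density that can inflate the bent fraction.

That background requires the carrier, however, and your two oligos have none. A free duplex is the very sample that an origami user would need for assigning peaks.

So keep your schedule. Run the whole salt series with its blanks on each day, fill the spare hours with independently prepared samples, and let the peak areas float as planned.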